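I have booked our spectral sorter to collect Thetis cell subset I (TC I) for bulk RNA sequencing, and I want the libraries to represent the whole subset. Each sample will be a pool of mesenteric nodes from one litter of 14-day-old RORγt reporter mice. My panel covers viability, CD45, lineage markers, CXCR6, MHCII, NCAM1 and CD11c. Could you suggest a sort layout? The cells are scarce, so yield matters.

The standard layout selects RORγt+ cells before splitting Thetis cells into subsets, and it would send nearly half of your TC I to waste. They express so little RORγt that many show no reporter signal, so your libraries would represent only the brighter part of the subset.

Set up the sorter as follows.

1. Select live CD45+ singlets.
2. Reject Siglec-F-high events and anything bearing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C.
3. Take the CXCR6−, MHCII-high cells, leaving the reporter out of the sort logic.
4. Collect every NCAM1+ cell, placing the cutoff with a fluorescence-minus-one control. This separates TC I from conventional dendritic cells.

Before collecting, view the reporter inside the sort gate against a reporter-free pup. A little over half of the cells should be positive. If almost all are, look for an inherited RORγt gate.

The size of the loss is known for only one reporter, so confirm identity in your line by sorting and sequencing the positive and negative fractions separately from a pilot pool.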